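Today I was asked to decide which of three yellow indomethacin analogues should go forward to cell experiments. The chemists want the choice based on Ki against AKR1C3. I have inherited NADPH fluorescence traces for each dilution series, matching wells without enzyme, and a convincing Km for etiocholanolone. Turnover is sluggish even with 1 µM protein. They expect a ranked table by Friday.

I should get IC50 values from stopped reactions analysed by GC-MS before ranking anything. These analogues may dim NADPH as their parent does, and with so little turnover, the blanks could fall more steeply than the inhibited wells. I might end up ranking optical interference. The convincing Km offers no protection, and no rescaling of fluorescence will rescue a net rate below zero.

I will run triplicate dilutions with 7 µM substrate and 12 µM NADPH, stopping with cold acetonitrile at about 1000 seconds if a pilot shows linearity. After adding methyltestosterone, extracting and derivatising, I will quantify the diol against authentic standards and confirm its absence from blanks. Product relative to solvent controls gives percent activity, which I will fit to 100/[1 + ([I]/IC50)^h], letting the slope h vary.

Only then can I use Ki = IC50/(1 + [S]/Km), provided inhibition is competitive and binding does not appreciably deplete free inhibitor. I will flag any IC50 near the enzyme concentration. Km can differ between readouts, so my table must identify which one I used.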